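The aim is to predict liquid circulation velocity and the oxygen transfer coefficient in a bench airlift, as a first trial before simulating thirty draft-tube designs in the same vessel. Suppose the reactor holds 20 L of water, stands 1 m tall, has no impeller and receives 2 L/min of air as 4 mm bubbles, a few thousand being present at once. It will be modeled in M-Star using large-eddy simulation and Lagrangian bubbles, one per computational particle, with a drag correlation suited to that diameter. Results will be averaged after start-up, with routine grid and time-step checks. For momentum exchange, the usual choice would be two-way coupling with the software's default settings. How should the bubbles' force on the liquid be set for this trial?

With no impeller, all the circulation comes from the bubbles, so let's see how their lift reaches the water. A 4 mm bubble holds about 0.034 mL, so 2 L/min means a thousand bubbles per second. A rise lasting about three seconds gives three thousand present, matching your figure. That is 100 mL of gas, or 0.5% holdup, supplying about 1 N of buoyancy.

Each bubble reaches terminal slip within a few centimeters, after which drag passes essentially all its buoyancy to the liquid. One-way coupling would discard that force and leave the water still. Two-way coupling delivers it in the riser, where it accelerates the loop until friction and turning losses balance it.

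Could it be delivered in the wrong place? If each particle represented many bubbles, the force could arrive in artificial lumps, but here each is one bubble, and thousands are spread along the riser. Could crowding alter it? Even with all the gas in a quarter of the cross-section, holdup is only about 2%, so swarm corrections should be small and your drag correlation should hold. Cells smaller than a bubble can let it feel its own disturbance and distort the slip, but that depends on resolution and would show in your grid check. Likewise, trouble from the bubbles' low inertia would show in the time-step check.

The oxygen transfer coefficient then depends on interfacial area, roughly 7.5 square meters per cubic meter, and on the liquid film coefficient. The latter carries its own modeling uncertainty, which changing the momentum coupling would not cure. Hydrostatic expansion over one meter changes bubble diameter by only about 3%, too little to matter here.

Nothing in these numbers calls for a custom force treatment. I would run the trial with two-way coupling at the default settings, as you proposed.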